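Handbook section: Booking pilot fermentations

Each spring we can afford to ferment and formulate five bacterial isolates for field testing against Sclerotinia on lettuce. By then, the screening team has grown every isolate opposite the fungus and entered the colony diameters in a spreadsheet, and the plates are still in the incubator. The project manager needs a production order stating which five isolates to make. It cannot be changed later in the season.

Replate the fungus from every screening plate before signing the order, and choose on regrowth as well as inhibition. Diameters cannot separate dead mycelium from stalled mycelium, so the five best inhibitors may include no killers.

1. Complete the screen with at least two Sclerotinia strains in triplicate, because killing can be strain-specific. Include fungus-only plates and a non-antagonistic bacterium, since even inactive neighbours reduce growth.
2. Calculate inhibition as 100 × (control diameter − coculture diameter)/control diameter, using readings taken before controls reach the rim.
3. Move equal plugs from a consistent position onto fresh agar, controls included. Flag any that sprout bacteria, because continued suppression imitates death.
4. Once controls have grown well, calculate vitality as 100 × treated regrowth/control regrowth, excluding the plug. Zero suggests killing.
5. Prefer isolates that sharply cut regrowth of one strain and inhibit the others more than the inactive bacterium does. Confirm their identity and safety.
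6. Fill the order with other killers and strong reversible inhibitors. Include both types, because killers are not proven to protect crops better.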